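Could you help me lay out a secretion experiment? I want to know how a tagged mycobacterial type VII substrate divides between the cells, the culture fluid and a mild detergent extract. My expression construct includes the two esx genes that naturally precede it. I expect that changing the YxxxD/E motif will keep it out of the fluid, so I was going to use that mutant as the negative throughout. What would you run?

I would change the extraction control to a construct missing the two esx genes. A motif mutation can stop release and still leave the protein extractable with Genapol. This happens with one ESX-5 substrate expressed in Mycobacterium marinum, where deleting the pair clears both fractions and leaves protein in the cells. LipY and PE25 motif mutants behave differently, so you cannot predict your extract from your supernatant.

Culture the intact and deletion constructs in parallel. Pellet the bacteria and concentrate the fluid by TCA precipitation. Give the intact cells 30 minutes of rotation at room temperature in 0.5% Genapol X-080 in PBS, then spin and keep both parts. Probe for your tag, for GroEL to reveal lysis, and for PE_PGRS, where present, to show that secretion and extraction worked.

As your substrate is a different one, load dilutions of the intact sample. At comparable cellular levels, only the intact construct should give an extract band. Otherwise, try a secretion system mutant and assess exposure by staining whole bacteria. Start with intact versus pair deletion, with all three fractions blotted together.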